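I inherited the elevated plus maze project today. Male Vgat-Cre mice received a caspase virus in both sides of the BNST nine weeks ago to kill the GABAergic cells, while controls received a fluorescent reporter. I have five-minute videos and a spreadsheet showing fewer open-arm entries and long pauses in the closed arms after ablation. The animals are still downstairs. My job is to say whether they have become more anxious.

What is happening during those pauses? The BNST helps restrain excitatory cells in the posterior basolateral amygdala, and losing that brake may explain why such ablations can cause epilepsy. Nine weeks is long enough. If unfamiliar places provoke seizures, as they seem to, the maze itself could leave a mouse seizing or postictal in a closed arm.

I will get the clips coded, watch for facial twitching, nodding, clonus and falls, and read the mortality log. But I could miss subtle events by eye, and home-cage monitoring could miss anything triggered by testing. I therefore need video-EEG on the apparatus, in both groups.

I will collect several baseline days, then keep recording through transfer into an unfamiliar maze. Comparing the settings will also check the novelty idea, which has little evidence behind it. I will line up pauses with spikes, large discharges and subsequent flattening, count affected mice, and compute open-arm time with and without seizures and their aftermath, ending each exclusion at EEG recovery.

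Leftover avoidance might still reflect epilepsy. Today I can only write, "Ablation reduced open-arm entries, possibly through seizures."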